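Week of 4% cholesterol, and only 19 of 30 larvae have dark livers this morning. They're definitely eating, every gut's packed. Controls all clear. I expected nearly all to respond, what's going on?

Those packed guts are the likely clue: the larvae probably need a fast of about 48 hours. The dark liver in cholesterol-fed larvae becomes stronger and more consistent after food is withdrawn, so 19 of 30 while still feeding doesn't suggest a failed diet.

Move both groups into clean tanks without food today and rescore in two days under the same lighting, since many of the clear ones may not have turned by tomorrow. Keep the 11 clear larvae separate so you can see whether they turn, and siphon out debris so they can't graze. I'd expect most to darken while the controls stay clear. Empty guts also make the liver easier to see.

If they are still clear after 48 hours, consider these causes:

- The exposure may have been too short, especially if the clear larvae are the smallest. Feed for two or three more days next time, at equal densities, before fasting.
- The cholesterol may be low or unevenly mixed, which is more likely if well-grown larvae stay clear. Remake the food with fully dissolved cholesterol, then dry, grind and sieve it.
- Milder fat accumulation may be invisible in brightfield. Oil Red O on a few clear larvae, dark larvae and controls will settle that.

For future rounds, fix the interval between the last feed and scoring at about 48 hours so your percentages are comparable.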